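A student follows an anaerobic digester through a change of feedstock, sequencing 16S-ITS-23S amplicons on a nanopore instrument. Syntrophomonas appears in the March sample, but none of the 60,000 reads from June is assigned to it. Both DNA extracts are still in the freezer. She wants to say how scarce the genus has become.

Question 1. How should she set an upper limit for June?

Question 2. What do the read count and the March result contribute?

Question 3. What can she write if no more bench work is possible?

Answer 1. She should measure the June extract with different primers, pairing genus-specific qPCR with total bacterial qPCR and including known positives and extraction blanks. Signal clearly above the blanks makes the sequencing result a false negative. Otherwise, her ceiling is the qPCR's validated detection limit divided by total 16S copies.

Answer 2. Neither supplies a limit. The familiar 3/N gives 0.005%, but the 95% bound is really about 3/(N × r), where N counts reads and r is recovery relative to the community. Failed amplification or assignment can push r near zero, hiding even a genus at 10% or more. March may have held different strains, and its recovery was never measured either. Such losses vary between laboratories, so she should check her workflow with a mock community containing digester strains.

Answer 3. She should give no percentage and write: "Syntrophomonas was not detected among 60,000 long amplicon reads in June. This method can miss abundant taxa, so the result does not establish absence or a decline."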